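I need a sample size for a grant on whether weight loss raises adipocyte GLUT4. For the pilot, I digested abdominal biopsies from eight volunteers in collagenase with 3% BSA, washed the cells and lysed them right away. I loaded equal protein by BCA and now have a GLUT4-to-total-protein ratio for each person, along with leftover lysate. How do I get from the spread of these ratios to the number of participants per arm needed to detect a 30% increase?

First establish whether that spread belongs to your volunteers. Adipocytes hold little protein, and BSA from the digest survives even extra washing. If it makes up a fraction f of measured protein, cellular load equals nominal load × (1 − f). Your ratios fall accordingly, and uneven carryover distorts the variance behind your sample size.

1. Probe the leftover lysates for BSA. Confirm that you quantified GLUT4 near 54 kDa, since antibodies can also stick to albumin at 60–65 kDa.
2. If albumin is present, repeat the pilot with no BSA at any stage, digestion included. Yield appears to hold up, though support is thin, so compare both preparations on a divided biopsy.
3. Load about 10 µg, verify linearity from 2.5 to 20 µg, and image total protein directly after transfer.
4. Calculate s, the standard deviation of the natural logs of the new ratios. For 80% power at a two-sided 5% level, you need roughly 16 × s² / (ln 1.3)² participants per arm, before dropout.

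Write the albumin-free isolation into the grant as well.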